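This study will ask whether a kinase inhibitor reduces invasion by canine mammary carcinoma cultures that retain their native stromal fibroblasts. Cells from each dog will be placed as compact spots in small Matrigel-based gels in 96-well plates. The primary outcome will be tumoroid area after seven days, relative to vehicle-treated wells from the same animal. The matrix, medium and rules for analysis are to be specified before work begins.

Outcome data will come from pure 4 mg/mL Matrigel with no added collagen I. In human head and neck cultures, densely spotted tumour cells and fibroblasts contract small collagen-supplemented gels to destruction after some five days. Similar shrinkage here could be scored as drug activity.

Each well will receive 30 µL of Matrigel, set for two hours, followed by 5,000 cells at a single surface point. Because ordinary serum medium leaves tumoroids small and non-invasive on this matrix, the feed will be a 1:1 blend of complete Endothelial Cell Growth Medium 2 and DMEM/F12 with 10% serum conditioned by cancer-associated fibroblasts.

The seven-day performance of this recipe is established for head and neck cells, so an untreated canine pilot, with whole gels photographed daily, will confirm stability and invasion. Should seeded Matrigel contract, the endpoint will be moved ahead of its onset for all groups.

Once the pilot shows invasion on intact gels, we will calculate the treated-to-vehicle area ratio for each dog and analyse the log ratios with the dog as the unit.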